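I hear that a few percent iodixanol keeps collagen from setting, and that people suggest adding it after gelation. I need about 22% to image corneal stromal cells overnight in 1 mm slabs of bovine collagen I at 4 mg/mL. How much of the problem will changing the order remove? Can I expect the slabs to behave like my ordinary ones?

Set the slabs without iodixanol, then try soaking a spare. This avoids the setting failure entirely, since iodixanol, which blocks the usual half-hour set at just 3%, is absent during warming. It does not guarantee an unchanged slab, because soaking might affect existing fibrils.

Give the spare two or three changes of isotonic 22% iodixanol medium and an estimated hour to equilibrate. Compare it with an untreated slab by tilting throughout the overnight period, then examine viability and spreading. Commit your samples once it holds equally well and the cells pass.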